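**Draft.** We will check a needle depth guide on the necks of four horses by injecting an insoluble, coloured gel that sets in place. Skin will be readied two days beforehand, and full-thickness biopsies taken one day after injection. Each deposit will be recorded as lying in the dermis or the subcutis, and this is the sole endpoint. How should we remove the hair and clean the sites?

**Comments.** All sampled tissue receives a preliminary treatment, with nothing left untouched. That can hide an effect when the preliminary step imitates it, as when a disabled neuron-silencing protein impairs control flies and makes true silencing look weaker.

Shaving and scrubbing can indeed leave normal-looking horse skin with microscopic ulcers and inflammation for days, masking epidermal treatment effects. But masking requires that injury contribute to the readout. Yours is the position of a solid deposit relative to the base of the dermis, and a surface ulcer won't carry it across that boundary. Ordinary preparation will do:

1. Shave and scrub with chlorhexidine as usual.
2. Inject, mark the sites and biopsy on schedule.
3. Section vertically and record the layer containing the gel, whether or not the surface is ulcerated.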